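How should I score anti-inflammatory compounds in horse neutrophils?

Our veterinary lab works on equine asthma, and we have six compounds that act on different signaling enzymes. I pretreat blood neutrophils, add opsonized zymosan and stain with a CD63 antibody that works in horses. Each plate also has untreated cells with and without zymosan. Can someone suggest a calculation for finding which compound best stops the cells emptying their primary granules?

Best answer: Start keeping the liquid you discard before staining, because you need to measure myeloperoxidase (MPO) in it. CD63 reaches the surface from more than one kind of vesicle. A compound could stop MPO secretion altogether and leave roughly half the staining, while one with another target lowers both equally. With six different targets, your winner could change.

You also need each compound without zymosan. Interfering with kinases can reduce CD63 on quiet cells, and your current layout would credit that as blocked release.

Run a small zymosan pilot first. The MPO increase may be just twofold, so let the scatter tell you how many wells you need. Then plate vehicle and every compound with and without zymosan, keeping cell counts and timing identical.

At the endpoint, cool the plate, spin it and freeze the supernatants at −80°C with protease inhibitors. Use an ELISA that recognizes equine MPO. Try 1:30 to 1:50 initially, then adjust until your samples fall on the standard curve.

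Stain the remaining cells, without permeabilizing, for viability, a neutrophil marker and CD63. Save both brightness and percent positive. Drop any treatment that kills cells, as they will spill MPO.

For each run, score MPO and CD63 separately:

Percent inhibition = 100 × [1 − (A − B) / (C − D)].

Here A and B are compound with and without zymosan, and C and D are vehicle with and without it. Rank by average MPO inhibition over three or more independent runs, and call it a tie when noise covers the gap.

Show CD63 too, including resting level versus vehicle and fold increase for each compound. If resting levels move, check total CD63 in permeabilized cells. When the assays disagree, trust the cargo and ideally confirm with elastase. Since zymosan is a particle, also test whether your compounds block phagocytosis.

The supporting evidence is narrow and comes from mouse knockout cells. Short treatments in horse cells may behave differently, so compare your two readouts and don't apply a fixed correction.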